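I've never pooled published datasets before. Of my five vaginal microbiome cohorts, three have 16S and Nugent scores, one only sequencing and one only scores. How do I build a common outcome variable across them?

I'd use a binary outcome, BV-like versus not, and use the three cohorts with both measurements to check how well the two definitions agree.

- Define the primary outcome as Nugent 7 to 10 versus 0 to 6, which four cohorts supply directly. Check their boundaries, since some start BV at 8.
- Reprocess the raw reads for each sequenced cohort separately, using the same taxonomy, and calculate total Lactobacillus abundance. This travels across primer sets better than species calls.
- In the paired cohorts, predict Nugent BV from that abundance by logistic regression. Train on two and test on the third in rotation, checking calibration, sensitivity and specificity.
- Apply the model to the sequencing-only cohort using multiple imputation, including your exposure and covariates, so that the uncertainty carries through.

A simpler alternative is to call samples below 50% Lactobacillus BV-like, checking that cutoff in the paired cohorts. Expect most disagreement around intermediate scores and L. iners. Either method can also miscall the uncommon samples dominated by Enterococcus or Staphylococcus, which often score 0 to 3 despite few lactobacilli. Check their scores in your paired cohorts and, if low, give them their own model term or exempt them from the cutoff.

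Estimate your effect within each cohort, then combine the estimates by random-effects meta-analysis. Repeat without the sequencing-only cohort, and with Nugent 4 to 10 as the outcome. If prediction is poor, report parallel Nugent and sequencing analyses with four cohorts each. If your question concerns community composition, make the sequencing analysis primary, since scores can't identify species.

Ask authors early for raw scores and participant IDs, because repeat visits and overlapping cohorts are easily counted twice.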